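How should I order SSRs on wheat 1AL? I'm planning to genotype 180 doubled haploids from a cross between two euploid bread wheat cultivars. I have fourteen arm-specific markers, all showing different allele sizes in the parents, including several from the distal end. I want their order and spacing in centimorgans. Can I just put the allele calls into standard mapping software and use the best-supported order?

Best answer: Yes. The known trap on this arm arises when positions are inferred from deletion stocks. Line 1AL6, nominally broken at 0.56, keeps some markers distal to the 1AL3 break at 0.61, so its bands don't demonstrate proximal positions. People doing that work should check that losses nest, and bin with 1AL1 and 1AL3.

Your order comes from crossovers between intact parental chromosomes, and no cytological breakpoint enters the calculation. Score the parental alleles, estimate recombination fractions, convert them with a mapping function such as Kosambi's, and use the best-supported order.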